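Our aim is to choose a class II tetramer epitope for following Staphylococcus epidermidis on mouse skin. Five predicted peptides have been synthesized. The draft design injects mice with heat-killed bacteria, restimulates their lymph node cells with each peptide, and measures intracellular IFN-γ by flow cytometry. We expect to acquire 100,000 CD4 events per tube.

With 100,000 events, a specificity present at one in 100,000 contributes about one cell, which background will hide. Bacterial priming may leave useful specificities that rare by spreading the response widely. We will therefore reverse the draft, immunizing each group with one adjuvanted peptide to expand its responders. Their cells will be restimulated separately with peptide, splenocytes fed killed bacteria, and no antigen. A candidate advances only if both background-subtracted responses exceed those of adjuvant-only mice, because peptide recall alone cannot show natural processing. Tetramer staining must then confirm priming by skin colonization.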